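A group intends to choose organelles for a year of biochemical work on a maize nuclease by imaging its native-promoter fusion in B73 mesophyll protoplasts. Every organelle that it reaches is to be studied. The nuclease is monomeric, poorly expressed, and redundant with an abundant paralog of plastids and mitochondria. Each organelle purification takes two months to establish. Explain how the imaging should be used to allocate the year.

Model answer: The allocation treats failure to see a low-level protein as grounds for dropping a compartment, although a dominant relative occupies that compartment in the same cells. Such negatives can depend on genotype: a site that looks vacant even under stronger illumination may show signal when the relative is missing. This unexplained behaviour rests on a single Arabidopsis pair, and is only a possibility in maize.

Should it occur, B73 might show plastids alone, and the group would spend its year on half of the nuclease's biology.

No organelle occupied by the paralog should therefore be dropped on wild-type images, since the paralog's presence may prevent detection there. The first part of the schedule should go to obtaining a verified paralog knockout and imaging the native-promoter fusion in it and in matched wild type, at equal settings. A strong-promoter fusion in wild type supplies the second test. Work on any clearly labelled organelle can start meanwhile. If both tests reveal mitochondria, the group should assign two months to purifying them, and then use wild-type mitochondrial proteomics to seek the pool in normal plants.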